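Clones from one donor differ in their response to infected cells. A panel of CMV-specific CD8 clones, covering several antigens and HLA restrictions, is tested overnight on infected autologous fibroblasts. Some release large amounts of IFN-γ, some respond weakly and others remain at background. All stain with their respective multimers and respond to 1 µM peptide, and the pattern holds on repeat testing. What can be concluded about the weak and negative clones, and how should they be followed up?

These clones are peptide-specific and functional, but recognise infected cells poorly under these conditions. Multimer staining and saturating peptide cannot distinguish low avidity from inadequate presentation.

Presentation is the likeliest source of variation. US2, US3, US6 and US11 affect HLA allotypes unequally, so HLA-C*07:02-restricted IE-1 clones, for example, can outperform HLA-A- or HLA-B-restricted ones. Antigen abundance and timing also matter, and the strain may carry a variant epitope.

First group the results by epitope and restriction, check the strain's sequence, and titrate peptide from 1 µM to 1 pM on the same fibroblasts. Differences among clones sharing an epitope suggest avidity, whereas uniform failure despite high avidity suggests presentation. Test any variant peptide alongside.

Next compare wild-type virus with a matched US2 to US11 deletion mutant at 6, 24, 48 and 72 hours, using short co-cultures and confirming similar infection by IE-1 staining. Rescue implicates immune evasion. If there is none, or the mutant is unavailable, express the full-length antigen in uninfected fibroblasts to test processing. HLA-A2-restricted pp65 clones miss clinical-like strains in some setups, so check any such negatives against AD169, which supplies more pp65.

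Negative clones need not be irrelevant in vivo, as they may recognise other infected cell types or cross-presented antigen.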